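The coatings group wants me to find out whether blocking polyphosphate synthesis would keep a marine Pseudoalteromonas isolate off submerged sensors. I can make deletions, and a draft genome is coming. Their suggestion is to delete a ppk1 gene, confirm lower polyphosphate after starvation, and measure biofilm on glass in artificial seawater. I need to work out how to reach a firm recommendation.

Above all, I must measure biofilm in a mutant of every paralog, including any whose polyphosphate looks normal. In passaged Acinetobacter baumannii AB5075, ppk1B disruption lowers starvation polyphosphate and leaves biofilm and motility intact, while ppk1A disruption reduces both behaviors with no clear polyphosphate loss. The suggested design would miss that candidate. Results differ from lab to lab, and the split isn't established in my organism, so I'll check for it this way.

1. I'll search the genome by protein similarity for PPK1 copies and list other polyphosphate-making enzymes, such as PPK2. If only one enzyme performs the reaction, one verified deletion will do.
2. I'll delete each paralog separately and verify each strain.
3. I'll match mutants and parent for passage history and for phase variant, if this isolate has any. Phase affects biofilm in AB5075, as does passage, so I'll run both fresh and passaged cultures.
4. I'll measure biofilm and growth with blanks, and polyphosphate both in the seawater assay and after phosphate starvation. If fresh and passaged results disagree, each conclusion will apply only to matching cultures.
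5. I'll treat every strain with inhibitor or vehicle. Gallein at 100 micromolar spares growth in AB5075, but I need to check that here. It also inhibits PPK2, so a response won't identify the enzyme responsible.
6. If a mutant loses biofilm while growing normally, I'll count that paralog as a candidate. The defect could still reflect neighboring genes or a background change, so I'll try complementation first, or an independent in-frame deletion, before naming a target.
7. If every single mutant keeps its biofilm, I'll build and test the combined mutant.

I'll recommend keeping the family if any of these knockouts reduces biofilm. I'll recommend dropping it for this condition only if biofilm persists with every copy gone.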